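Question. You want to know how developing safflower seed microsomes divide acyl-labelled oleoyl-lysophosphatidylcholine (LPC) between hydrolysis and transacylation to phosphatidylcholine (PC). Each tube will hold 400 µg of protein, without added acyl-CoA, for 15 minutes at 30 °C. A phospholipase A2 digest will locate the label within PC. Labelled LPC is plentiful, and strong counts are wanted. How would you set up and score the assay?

Model answer. Residual acyl-CoA could also make PC, but the digest would expose that route by finding label mostly at sn-1.

The subtler issue is that an abundant reactant invites generous dosing. Driving a process hard often lowers its useful output, as competing processes gain ground. Over-sonicated bacteria, for example, give extracts that make less protein, possibly because interfering material is released.

Here the drive is LPC. Limited evidence indicates that a large excess yields mainly free fatty acid, for unknown reasons, so transacylation could be overlooked.

I would measure the membranes' own LPC, E, expecting about 14 nmol/mg, or 5.6 nmol per tube. I would add an amount, A, at or just below this, say 4.5 nmol, raising specific activity for stronger counts. I would score labelled diacylglycerol with PC, its probable source, and calculate amounts using the stock specific activity multiplied by A/(A + E).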